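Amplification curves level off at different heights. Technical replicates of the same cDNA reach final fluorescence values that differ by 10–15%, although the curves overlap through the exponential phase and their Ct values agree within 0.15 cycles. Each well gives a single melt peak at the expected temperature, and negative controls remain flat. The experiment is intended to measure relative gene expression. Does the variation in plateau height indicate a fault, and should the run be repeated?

No, this does not indicate a fault, and the run does not need repeating. Plateau differences of 10 to 15% are common between technical replicates. Late in the reaction, amplification is limited by reagent depletion and product reannealing, and small differences in volume, sealing and well optics also affect the final fluorescence. Plateau height is therefore a poor guide to the amount of starting template.

Relative expression is calculated from the exponential phase, where your curves overlap. Ct agreement within 0.15 cycles is good, and the single expected melt peak and flat negative controls support a specific, clean reaction.

You can proceed with the analysis:

1. Confirm that the threshold lies in the exponential phase, which is easiest to see on a logarithmic axis, and use the same threshold for all samples of a given gene.
2. Average the technical replicates, keeping the wells with lower plateaus.
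3. Normalise to stable reference genes. Use the ΔΔCt method if assay efficiencies are similar and near 100%, or an efficiency-corrected calculation otherwise.
4. Run statistics on the ΔCt values of biological replicates.

In future runs, a low plateau would be worth investigating if it came with a shallower exponential slope, a delayed Ct or an altered melt peak.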